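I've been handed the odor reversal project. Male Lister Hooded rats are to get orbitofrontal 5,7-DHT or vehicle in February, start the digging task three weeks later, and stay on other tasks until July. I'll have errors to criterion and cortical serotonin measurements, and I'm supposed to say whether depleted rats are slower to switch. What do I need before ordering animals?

Orbitofrontal serotonin is heavily depleted three weeks after this lesion but can look normal past three months, even in impaired rats. July's tissue therefore can't tell me about the digging task. Regrowing fibers are the likely explanation, but that's unconfirmed, and weaker starting lesions could contribute.

I need at least five extra lesioned rats and five extra shams, operated on, fed and trained alongside the rest. I'll draw them randomly and compare their orbitofrontal serotonin as reversal begins. I won't drop any rat just for a normal July value.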